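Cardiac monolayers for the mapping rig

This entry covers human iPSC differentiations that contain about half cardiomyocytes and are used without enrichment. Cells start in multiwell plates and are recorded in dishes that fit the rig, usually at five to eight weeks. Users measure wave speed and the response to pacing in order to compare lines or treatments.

1. Transfer synchronously beating cultures on days 12-18, however distant the recording. After about day 20, dissociated cells tend to form clusters that conduct poorly.
2. Finish maturation in the recording dish, because a second transfer brings that risk back.
3. Map no sooner than 10 days after seeding, since conduction needs about a week to recover.
4. Match transfer days between groups, or handling may masquerade as a treatment effect.
5. For each new line, try days 14, 18 and 24 with one mapping age, because the boundary rests on sparse evidence.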